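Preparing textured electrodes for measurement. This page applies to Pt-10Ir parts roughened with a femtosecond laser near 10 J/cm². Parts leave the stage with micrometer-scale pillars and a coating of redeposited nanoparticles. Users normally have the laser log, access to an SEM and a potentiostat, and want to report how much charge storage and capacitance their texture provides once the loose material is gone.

A value taken after quick sonication can understate what the laser achieved. One minute in ethanol can detach texture fragments as large as 5–10 µm while leaving a convincingly structured surface.

1. Clean with a CO₂-snow jet, about 30° to the stage. It gives similar stability and generally higher charge storage and capacitance.
2. Photograph matching locations before and after at 1,000×, 5,000× and 20,000×. Use the gentlest spray that clears nanoparticles, because snow also removes pieces up to 2–4 µm.
3. Try spraying during lasing on separate parts, since this may perform better at high fluence. Measure transmitted energy, because the jet weakens the beam.
4. Run 45 cycles in phosphate-buffered saline (50 mV/s, −0.6 to 0.8 V against Ag/AgCl) on at least three parts per condition, including uncleaned controls. Compare images before and after to expose shedding.
5. Rank only stable parts, using ∫|I|dt per cycle and Randles capacitance, both per geometric area. Loose particles inflate the others.

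These fragment sizes come from a few images, so measure your own.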